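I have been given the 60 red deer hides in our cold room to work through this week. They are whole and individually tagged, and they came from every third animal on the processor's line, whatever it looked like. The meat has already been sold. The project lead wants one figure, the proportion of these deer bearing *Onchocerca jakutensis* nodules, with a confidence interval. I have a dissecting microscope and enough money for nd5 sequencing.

Nodules of *O. jakutensis* stick to the hide when a red deer is skinned, whereas those of *O. flexuosa* tend to remain in the fascia over the back muscles. That causes trouble whenever someone uses hides to list the species present, rank them or count mixed infections. For any of those jobs I would need the carcasses too.

My figure concerns only *O. jakutensis* nodules, though, and the tissue that carries them is in the cold room. An ordinary hide survey will do, and I have no reason to chase the meat. Taking every third animal also means nobody picked these deer for their lumps.

I will proceed as follows.

1. I will check the tags against the processor's records so that each deer counts once.
2. I will spread each hide flesh side up under a good lamp and search all of it, taking most care over the lower back and thighs.
3. I will cut out each nodule and log its animal and body region, with the surface entered as hide.
4. I will identify the worms by morphology and nd5. Being attached to a hide does not prove what a worm is, so a deer becomes positive only when a nodule is confirmed as *O. jakutensis*.
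5. I will divide the number of positive deer by 60 and attach an exact binomial 95% interval.

Should none be positive, the upper 95% limit is about 3/(60 × s), where s is my chance of detecting a deer that has these nodules. That is 5% with perfect detection and higher if I overlook some, so I would state the value I assumed.

The report will give the prevalence of *O. jakutensis* nodules among deer passing through this processor, as determined from hides. I can start on the first batch tomorrow.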